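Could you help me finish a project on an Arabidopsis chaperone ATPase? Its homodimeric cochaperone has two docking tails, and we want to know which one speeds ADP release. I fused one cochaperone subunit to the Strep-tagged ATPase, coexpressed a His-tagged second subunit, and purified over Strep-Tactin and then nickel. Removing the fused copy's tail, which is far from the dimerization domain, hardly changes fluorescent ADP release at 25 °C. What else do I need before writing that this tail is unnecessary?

You chiefly need evidence that this particular mutant is still in one piece at 25 °C. The two columns tell you what was associated during capture. A tail that grips the ATPase may also hold the assembly together, even though it is far from the dimerization domain. Without it, the His-tagged subunit can leave and pair into wild-type dimers, which may stimulate the ATPase from solution and hide a serious defect.

1. Prepare the wild type, each single tail deletion and the double deletion. Add ATPase alone and unfused ATPase plus cochaperone as controls.
2. Run successive nickel fractions on a gel. Dimers with two His tags elute later, so surplus His-tagged subunit at the back of the peak suggests reassortment. Keep only early fractions with equimolar chains.
3. Gel-filter in the cold and assay promptly. Chilling seems to limit separation, but a clean pool can come apart again.
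4. Analyze all four complexes by size exclusion with multiangle light scattering at 25 °C in release buffer. This is the deciding step. Require one species of the predicted mass, and look for free cochaperone dimer and material near twice the complex's mass. Floppy tails make elution position unreliable, and a sound wild type cannot vouch for a mutant.
5. Measure nucleotide binding, release and ATP turnover. Be suspicious if release resembles the unfused wild-type mixture, or if release looks healthy while turnover resembles the double deletion.
6. Assign roles using only intact complexes. If the opposite deletion is intact and active, the fused copy's tail is sufficient. Report any unstable sample as a mixture, since even a low rate could come from disassembly.

Rescue by escaped dimers is an inference, and its strength depends on the system. You can test its plausibility by titrating wild-type cochaperone into the double deletion. If both single mutants stay whole without swapping subunits, compare their rates directly.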